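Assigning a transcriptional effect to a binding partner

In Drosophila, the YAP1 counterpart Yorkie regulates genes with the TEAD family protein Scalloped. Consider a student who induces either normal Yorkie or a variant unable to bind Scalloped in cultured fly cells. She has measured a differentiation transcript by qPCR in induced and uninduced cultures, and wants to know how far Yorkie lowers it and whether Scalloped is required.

A protein that loses one partner may still act through others. In virus-positive Merkel cell carcinoma, TEAD-binding-defective YAP1 can increase the T antigen expression that normal YAP1 decreases, so a mutant baseline overstates repression. Whether Yorkie behaves similarly must be checked.

The student should therefore induce GFP from the same vector in parallel. She divides each construct's induced/uninduced ratio by GFP's ratio and applies two-sided tests to the logarithms. A wild-type result below one measures repression. A mutant result at or above one then supports a requirement for Scalloped binding.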